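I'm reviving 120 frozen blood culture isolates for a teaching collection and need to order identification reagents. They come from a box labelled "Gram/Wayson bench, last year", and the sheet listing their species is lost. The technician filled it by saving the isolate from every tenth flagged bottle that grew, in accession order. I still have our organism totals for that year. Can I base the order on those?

Stains miss some organisms far more often than others, so isolates from bottles negative on both Gram and Wayson can include a disproportionate share of yeasts. That matters when a negative smear decides which isolates are kept. Your technician saved every tenth isolate whatever the slides showed, so the box should resemble that year's ordinary mix. Go ahead and multiply each group's fraction of the annual total by 120, then order a little extra for sampling variation and repeats. No adjustment for staining is needed.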